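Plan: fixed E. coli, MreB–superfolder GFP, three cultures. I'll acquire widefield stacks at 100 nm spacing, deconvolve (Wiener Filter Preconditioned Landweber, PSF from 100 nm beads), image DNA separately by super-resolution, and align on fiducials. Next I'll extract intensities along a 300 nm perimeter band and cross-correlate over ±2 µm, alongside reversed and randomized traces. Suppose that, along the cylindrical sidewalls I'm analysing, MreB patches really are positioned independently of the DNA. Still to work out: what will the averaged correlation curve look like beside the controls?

Let's draw two traces along one sidewall, one for MreB and one for DNA. We subtract each trace's mean, normalize, and slide one past the other. If their positions are independent, peaks meet troughs as readily as peaks, and the expected correlation is zero at every lag.

Could deconvolution change that? Beads do not reproduce the optics inside a cell exactly, so we might get ringing, sharpened noise or slightly displaced patches. But the algorithm sees only MreB, and DNA is imaged separately. To create an average correlation, its errors would have to follow the DNA from cell to cell. Distorting an independent pattern leaves it independent. Likewise, a fiducial error could shift or blur an existing peak, but cannot supply one.

Next we ask what the real pair shares that the controls lose. Cell geometry is the serious candidate: if both signals fell at the poles, we would get a broad positive correlation that randomization destroys and reversal might preserve. Here we are analysing cylindrical sidewalls, where that shared falloff is absent. The band would have to wander in and out of the cell enough to modulate both channels together, which is unlikely to be substantial with a 300 nm band following straight walls.

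Finally, the controls differ in smoothness. Reversal preserves each trace's patch widths, whereas shuffling individual pixels destroys them. That affects the size of chance wiggles without changing their expected mean, so reversal is the better guide to noise.

We should therefore see an essentially flat averaged curve near zero across ±2 µm, overlapping both controls, with no reproducible central peak or dip. The real and reversed curves may undulate gently, the randomized curve may look tighter, and uncertainty will grow at large lags, where less sidewall overlaps.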